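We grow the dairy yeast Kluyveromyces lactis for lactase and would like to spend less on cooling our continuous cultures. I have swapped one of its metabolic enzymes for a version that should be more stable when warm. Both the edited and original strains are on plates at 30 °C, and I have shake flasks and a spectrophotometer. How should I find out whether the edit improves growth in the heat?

Transfer both strains to fresh, warm medium every day for about a week before you judge them. During the first day or two after a temperature increase, a better strain can look just like its parent. Enzymes and lipids left over from cooler growth may be responsible, although that explanation is untested.

First find a temperature at which your original strain struggles but still divides, and hold it within 0.5 °C. Grow five colonies of each strain separately at 30 °C, then start each in 20 mL at OD600 0.1 at the chosen temperature. Every 24 hours, record the density and dilute back to 0.1. The volume to carry over, in millilitres, is 2 divided by the measured OD600.

Plot all seven passages, adding more if either strain is still trending up or down. Average each lineage's last three stable readings, having fixed that window beforehand, and compare the strains with a two-sided Welch's t-test. The evidence for the delay is narrow and comes from S. cerevisiae, so let your own plot show how long K. lactis needs.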